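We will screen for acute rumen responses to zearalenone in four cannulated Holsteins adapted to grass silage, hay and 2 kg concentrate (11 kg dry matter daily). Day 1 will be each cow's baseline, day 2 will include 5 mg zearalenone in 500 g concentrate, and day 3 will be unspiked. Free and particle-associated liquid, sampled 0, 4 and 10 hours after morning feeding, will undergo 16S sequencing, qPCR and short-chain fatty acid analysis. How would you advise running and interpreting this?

I'll start with what actually enters the rumen. Five milligrams of zearalenone in roughly 80 litres is about 0.2 µM, so I would expect any direct microbial effect to be subtle. It arrives, however, in 500 g of concentrate, which is itself a substrate. That could yield roughly 2 to 3 moles of short-chain fatty acids over several hours, against a standing pool of roughly 8. Even with absorption, an extra or retimed portion could shift the 4-hour acids and starch-fermenting taxa. If it comes from the usual allowance and is fed identically every day, that concern disappears.

Then I wonder how the toxin gets onto the feed. A few millilitres of ethanol would give roughly 1 mM in the rumen, small beside about 100 mM total acids, and evaporation removes most of it. A solvent-matched portion settles that cheaply.

The sampling is harder to dismiss. Opening the cannula admits air, and digging out digesta disturbs the mat. Rumen microbes scavenge oxygen quickly, so brief openings should do little lasting harm. But sampling position and squeezing force change which cells end up in the particle-associated liquid, potentially by as much as a subtle toxin effect. Because every cow is dosed on day 2, any shared change in handling or silage that day looks like treatment.

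I would run this as an exploratory screen, giving the same solvent-treated 500 g portion within the 2 kg allowance at the same time on all three days, ideally starting several days earlier. I would use one silage batch, record intake, fix sampling site and squeezing, and freeze samples promptly. I would compare each cow with her own baseline at the same hour and in the same fraction, using qPCR to check relative abundance shifts. Day 2's zero-hour sample, taken before dosing, indicates ordinary drift, while day 3 shows carryover or recovery and is not a second control. Consistent post-dose changes would be candidate zearalenone responses to confirm in a vehicle-controlled crossover.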